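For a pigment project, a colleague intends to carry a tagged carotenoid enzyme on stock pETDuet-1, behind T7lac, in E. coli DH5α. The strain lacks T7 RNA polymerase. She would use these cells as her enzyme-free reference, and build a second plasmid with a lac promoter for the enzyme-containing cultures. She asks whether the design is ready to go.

Both halves assume the T7 plasmid is silent. Yet a modified pRSFDuet-1 gives IPTG-dependent, above-native amounts of the regulator RutR in E. coli U65, without T7 polymerase. Her stock vector may or may not act similarly. If it does, her reference could contain enzyme and the new plasmid could be needless.

She should immunoblot cultures grown at 0, 3, 10, 100 and 1000 µM IPTG to OD600 0.6, beside empty vector and normalized to total protein. She should make empty vector her reference, and clone only if no dose supplies a suitable amount.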